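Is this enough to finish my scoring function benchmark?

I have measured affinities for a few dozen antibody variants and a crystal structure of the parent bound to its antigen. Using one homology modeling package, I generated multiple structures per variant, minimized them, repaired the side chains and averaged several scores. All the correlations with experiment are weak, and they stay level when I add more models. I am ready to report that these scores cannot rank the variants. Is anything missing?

You need a second model builder. Every number you have tests a score in combination with that one package. The plateau suggests that you have averaged away most random variation, but any error repeated throughout the ensemble remains. Minimization may leave it intact, and repairing side chains cannot move a backbone.

Produce roughly 20 structures per variant, parent included, from each of two builders. One should be Rosetta. Start from the same crystal structure and minimize both sets identically. Keep each score's preparation routine, average by variant, and calculate correlations with ΔG = RT ln Kd for each set.

Report a table with builders as rows and scores as columns. Get uncertainties on the differences by bootstrapping variants, and validate the best entry on variants that played no part in choosing it.

The builder can matter enough to reverse your verdict, although it is not known how widely that holds. If both rows remain weak, your negative conclusion will be better supported. State which builders it covers.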